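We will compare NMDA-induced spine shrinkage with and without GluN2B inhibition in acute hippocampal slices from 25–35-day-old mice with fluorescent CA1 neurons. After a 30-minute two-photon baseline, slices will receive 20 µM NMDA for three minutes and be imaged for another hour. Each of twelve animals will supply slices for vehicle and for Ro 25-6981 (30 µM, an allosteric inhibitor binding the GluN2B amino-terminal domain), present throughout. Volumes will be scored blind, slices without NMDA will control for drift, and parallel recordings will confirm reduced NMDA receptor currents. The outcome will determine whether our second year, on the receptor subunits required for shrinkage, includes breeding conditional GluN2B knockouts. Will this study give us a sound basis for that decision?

Spine volumes fluctuate, fluorophores bleach and slices deteriorate over ninety minutes, but the baseline, untreated slices and blind scoring cover those changes. Developmental replacement of GluN2B by GluN2A also continues at this age. Pairing within animals balances that between treatments, although much of the remaining GluN2B sits in mixed receptors that Ro 25-6981 inhibits only partly.

The larger question is what an inhibited receptor continues to do. Ro 25-6981 lowers channel opening from the amino-terminal domain while leaving the agonist site available. NMDA therefore still binds, the binding domains still close, and the GluN2B cytoplasmic tail remains available to signalling partners. NMDA receptors can drive spine shrinkage through agonist binding without ion flow, so the recordings could show reduced current while the relevant signal persists. A knockout removes the binding site and tail together. Normal shrinkage under the drug would thus fit either a dispensable subunit or an essential one whose channel activity is unnecessary, and those readings imply opposite breeding decisions.

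Blocked shrinkage would be more informative if the drug were selective at this dose. However, about 1 µM usually suffices for GluN2B, and 30 µM reaches the range where GluN2A receptors are also inhibited. Exposure throughout the baseline gives it time to penetrate the slice, so limited access cannot be relied on to preserve selectivity. Smaller total currents would not reveal which subtype was affected.

As designed, the study is very unlikely to settle the decision, and the main risk is abandoning the knockouts after a false negative. Run it with about 1 to 3 µM Ro 25-6981 as a test of sensitivity to GluN2B inhibition. Base the breeding decision on sparse GluN2B knockdown or deletion in CA1 neurons, compared with control neurons at similar starting spine sizes, because removing the protein tests whether it is required.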